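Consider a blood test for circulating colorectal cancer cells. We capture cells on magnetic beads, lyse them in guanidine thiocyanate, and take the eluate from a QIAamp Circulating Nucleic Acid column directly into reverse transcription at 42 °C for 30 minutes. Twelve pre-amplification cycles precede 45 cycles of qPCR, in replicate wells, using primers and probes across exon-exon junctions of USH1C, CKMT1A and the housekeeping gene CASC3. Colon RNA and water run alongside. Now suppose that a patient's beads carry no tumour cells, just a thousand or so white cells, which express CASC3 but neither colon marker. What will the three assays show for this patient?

The patient's sample differs from the controls in one relevant way besides its transcripts: it contains leukocyte genomic DNA. The column recovers both DNA and RNA, and no DNase step is described. A thousand cells supply roughly 6 ng of DNA, or about two thousand copies of each locus, including the silent colon genes. Neither water nor purified colon RNA would reveal a signal from this source, and normalising to CASC3 would not cancel it.

To matter, however, that DNA must form a detectable amplicon. The primers and probes cross exon-exon junctions, whose sequences are contiguous in spliced RNA but interrupted by introns in the genome. A false signal would need an intronless copy closely matching the assay, or a design that tolerates the interruption, and nothing given suggests either. The near-identical CKMT1B gene also contains introns, so it provides no such template. Pre-amplification increases sensitivity but does not create the missing junction for a probe to bind. A reaction without reverse transcriptase would confirm this during validation.

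Guanidine carryover could suppress the reactions, but the column washes normally remove it, and serious inhibition would show up as a failed CASC3 assay.

The expected result is therefore clear CASC3 amplification in the replicate wells, with no specific signal for USH1C or CKMT1A. Colon RNA should be positive for all three and water negative. The patient reads as a valid negative, with CASC3 showing that cellular RNA was recovered and amplified, here entirely from white cells.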